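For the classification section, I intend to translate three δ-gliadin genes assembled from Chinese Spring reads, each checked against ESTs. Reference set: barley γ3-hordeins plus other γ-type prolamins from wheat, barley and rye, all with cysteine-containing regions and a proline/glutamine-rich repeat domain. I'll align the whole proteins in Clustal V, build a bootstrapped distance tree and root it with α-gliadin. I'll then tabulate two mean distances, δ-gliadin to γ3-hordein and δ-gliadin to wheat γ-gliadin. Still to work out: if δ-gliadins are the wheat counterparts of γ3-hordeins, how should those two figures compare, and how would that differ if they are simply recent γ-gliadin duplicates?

I start with what these distances measure, which is amino acid mismatch across the columns that Clustal pairs up. That mostly reflects time since divergence, but could also reflect misalignment or unequal rates.

My main hesitation is the repeat domain. It expands and contracts by slippage, and unrelated proline/glutamine runs can match by composition alone, so it could blur the distances. To reverse their order, though, it would have to outweigh the cysteine-containing regions, which make up roughly half or more of each protein and align well. If δ-gliadins were recent γ-gliadin copies, I would expect them to keep both near-identical cysteine regions and recognizably γ-type repeats. Slippage would mostly add gaps, and would hardly create a consistent resemblance to one barley protein. I therefore expect the repeats to affect the values more than the ranking, which I can check by recalculating without them.

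I also wonder whether assembly could have produced chimeras with intermediate distances. Agreement with independent ESTs makes that unlikely, and assembly errors would not systematically make three wheat genes look like γ3-hordein.

So, if δ-gliadins are the wheat counterparts of γ3-hordeins, I expect the δ-to-γ3 mean to be clearly smaller than the δ-to-wheat-γ mean. The first would date from the wheat–barley split and the second from an older duplication. The δ-gliadins and γ3-hordeins should form a supported clade apart from the γ-gliadins.

If they are recent γ-gliadin duplicates, I expect the reverse. The δ-to-wheat-γ mean should be the smaller, near the distances among γ-gliadins themselves, while δ-to-γ3 should roughly equal the distance from ordinary γ-gliadins to γ3-hordein. The δ sequences would then fall within or beside the wheat γ cluster. Nearly equal means would leave the question open.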